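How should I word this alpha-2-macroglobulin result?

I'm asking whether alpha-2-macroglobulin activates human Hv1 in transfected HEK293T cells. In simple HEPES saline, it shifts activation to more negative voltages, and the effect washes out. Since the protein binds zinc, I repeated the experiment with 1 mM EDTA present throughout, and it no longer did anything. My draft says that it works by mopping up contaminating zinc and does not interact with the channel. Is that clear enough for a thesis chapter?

Best answer: It claims more than you have shown. Plot the absolute half-activation voltages for saline, protein, EDTA, and protein with EDTA, after checking that the pH matched. You will probably find that EDTA alone sits about 40 mV to the left of saline. With gating pushed that far, even a protein that binds Hv1 may add nothing, so both explanations predict your result.

To tell them apart, return to chelator-free saline and do the following.

1. Apply the protein to H140A channels, whose zinc affinity is about thirtyfold lower. Pure scavenging predicts a much smaller effect, while an intact response argues against it.
2. Mutate the S3–S4 loop, or exchange it with that of an unresponsive homolog, to look for a specific contact. Be careful with H193, since it also coordinates zinc.
3. Measure FRET between labeled protein and channel, including a size-matched unrelated protein. Repeat with chelator, because association can outlast the gating effect.

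For now, write that the protein gave no additional shift in EDTA and that direct action and metal removal both remain possible.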